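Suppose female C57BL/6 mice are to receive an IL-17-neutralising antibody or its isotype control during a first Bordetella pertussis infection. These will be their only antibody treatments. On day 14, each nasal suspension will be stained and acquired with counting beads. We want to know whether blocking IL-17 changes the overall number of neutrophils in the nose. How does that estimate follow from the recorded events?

Begin with what the cytometer samples. A tube contains N neutrophils and a known number of beads, B. If it is well mixed, the instrument records about the same fraction, f, of each. The bead events are then b = fB. The neutrophil events are n = fdN, where d is the fraction of neutrophils that the stain detects.

Dividing one expression by the other removes f and gives N = nB / (bd). If the tube holds a fraction q of the nasal suspension, the number recovered per nose is T = nB / (bdq).

Two things could make this total misleading in an anti-Ly6G depletion experiment. First, injected anti-Ly6G masks surface Ly6G, lowering d in treated mice and calling for intracellular staining. Second, T is the sum of Siglec-F+ and Siglec-F− cells, and a sum cannot reveal which part fell. In this infection model, repeated anti-Ly6G plus secondary reduces the nasal Siglec-F+ part more consistently. That result differs between labs, so anyone relying on such depletion should check both subsets in their own mice.

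Here the treatment targets IL-17. Nothing injected covers Ly6G, so d can be taken as close to one in both groups. The question also concerns the sum itself, which answers it however the subsets are distributed.

The ordinary procedure therefore follows. Stain for viability and for surface CD45, CD11b and Ly6G. Gate live, single CD45+ CD11b+ Ly6G+ cells, without dumping Siglec-F+ events, since those belong in the total. Calculate T = nB / (bq) for every mouse, processing both groups identically. Then calculate the percentage change as 100 × (mean treated T / mean control T − 1), and obtain a confidence interval using mice as the independent units.

Use surface Ly6G staining and report the change in total nasal neutrophils.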